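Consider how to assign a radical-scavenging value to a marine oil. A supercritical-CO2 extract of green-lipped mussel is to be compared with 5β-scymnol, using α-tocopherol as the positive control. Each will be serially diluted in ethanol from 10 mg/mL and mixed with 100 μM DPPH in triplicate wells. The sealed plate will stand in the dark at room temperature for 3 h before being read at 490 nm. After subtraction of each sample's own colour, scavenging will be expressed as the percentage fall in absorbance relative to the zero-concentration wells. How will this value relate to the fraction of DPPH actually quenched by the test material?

DPPH loses its purple colour when it accepts a hydrogen atom or an electron. Although 490 nm is off its peak near 517 nm, absorbance there is still proportional to concentration, and the lower sensitivity cancels in a ratio. Subtracting each sample's own colour removes the contribution of the oil's pigments.

Could the ethanol itself bleach the radical? To matter, it would have to consume appreciable DPPH, and do so more in the sample wells than in the reference. Ethanol is a standard solvent for DPPH because the two react very slowly, and little fading occurs over 3 h in a dark, sealed plate. The zero-concentration wells also contain the same ethanol for the same time, so that fading is already in the baseline.

The percentage fall will therefore closely track the fraction of DPPH quenched by the test material. A value of 50% means that about half has been quenched in 3 h, with complete quenching reading somewhat below 100% because the yellow product absorbs a little.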